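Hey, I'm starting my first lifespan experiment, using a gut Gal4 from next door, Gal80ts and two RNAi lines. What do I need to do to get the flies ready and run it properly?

Raise the flies at 18°C, then shift adults to 29°C to start knockdown. Allow three to four months, plus any stock building.

1. Ask whether the driver already carries Gal80ts, and check its expression with UAS-GFP at both temperatures. Ideally, backcross everything into one background for six generations, since background can swamp lifespan effects.
2. Cross driver/Gal80ts virgins to each RNAi line and a matched control, such as mCherry RNAi at the same landing site. This control needs the same driver, partly because a Gal4 insertion can disrupt the gene it sits in. Include each RNAi without the driver to catch leakiness.
3. Rear at equal, uncrowded density. Development takes about 19 days.
4. Collect adults over 24 to 48 hours and let them mate and mature for three to five days at 18°C.
5. Separate sexes under brief CO2, aiming for 100 to 150 flies per sex and genotype, at 15 to 20 per coded vial.
6. Shift to 29°C (day zero), with about 60% humidity and a 12:12 light cycle. Flip every two days without CO2, recording deaths, censoring escapees and rotating shelf positions.
7. Check knockdown by qPCR on spare flies' guts after a week.
8. Compare Kaplan-Meier curves by log-rank test, then repeat independently. Both RNAi lines should agree.

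Expect control medians around 25 to 40 days. Lay vials on their sides so old flies don't stick in the food.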